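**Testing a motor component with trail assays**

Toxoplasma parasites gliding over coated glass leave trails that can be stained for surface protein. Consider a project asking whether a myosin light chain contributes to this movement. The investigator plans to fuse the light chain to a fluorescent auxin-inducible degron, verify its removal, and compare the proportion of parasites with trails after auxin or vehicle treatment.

Equal trail counts would not establish dispensability if tagging had already impaired movement. This happens in 3D Matrigel with one fluorescent degron line of the kinase CDPK2A, whereas an HA degron preserves the auxin response. Neither outcome is established for light chains or trails, so test the untagged parent alongside, with both treatments, in at least three biological replicates. Treat a low baseline with no response beyond the parent's as inconclusive. Because trail staining needs no fluorescent fusion, build this line with HA and put the parent on every set of coverslips.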